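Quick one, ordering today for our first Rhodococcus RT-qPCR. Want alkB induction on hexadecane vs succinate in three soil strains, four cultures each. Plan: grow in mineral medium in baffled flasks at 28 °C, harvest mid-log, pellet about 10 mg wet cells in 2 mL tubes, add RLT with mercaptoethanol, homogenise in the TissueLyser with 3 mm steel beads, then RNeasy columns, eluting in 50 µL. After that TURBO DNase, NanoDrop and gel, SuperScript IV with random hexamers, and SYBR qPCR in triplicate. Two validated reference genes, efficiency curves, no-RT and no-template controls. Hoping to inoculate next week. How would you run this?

The step that most affects today's order is cell disruption. RLT with 3 mm steel beads suits animal and plant tissue, where large beads break up large pieces and guanidinium finishes the lysis. Rhodococcus cells are roughly a micrometre wide and enclosed in peptidoglycan linked to arabinogalactan and mycolic acids. RLT does little to open that wall, and a few large beads provide too few contacts to crush such small cells. Most would probably remain intact and be discarded with the debris.

The likely result is very little RNA, perhaps too little to assess by NanoDrop or gel. Sensitive qPCR might still give signals, but they could represent a damaged or easily lysed minority. Wall composition can vary with strain and carbon source, so that minority may differ between conditions. Reference genes correct for RNA input, but cannot make an unrepresentative extract representative.

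Hexadecane raises another concern, because hydrophobic cells can cling to the oil and float during centrifugation. This may reduce recovery, but only 10 mg is needed, and pelleted cells grown on hexadecane as the sole carbon source should still show induction. Traces of oil are unlikely to survive the column washes, and this biomass should not overload the column. High GC content is also manageable, since SuperScript IV with random hexamers suits structured bacterial RNA and the efficiency curves will reveal poor amplification. TURBO DNase and the no-RT controls cover genomic DNA.

The plan should run with one change: replace the steel beads with roughly 0.1 mm zirconia-silica beads, ordered today in prefilled 2 mL tubes. Beat the pellets in RLT with mercaptoethanol, starting at roughly three two-minute bursts at 30 Hz with cooling between them, then spin and take the supernatant through RNeasy. Poor lysis with the steel beads is very likely, and the remaining steps can stay as written.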